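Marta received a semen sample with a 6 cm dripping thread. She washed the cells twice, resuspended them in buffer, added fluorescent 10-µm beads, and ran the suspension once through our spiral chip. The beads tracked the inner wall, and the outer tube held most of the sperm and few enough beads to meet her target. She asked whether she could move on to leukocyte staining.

Yes, she can. A first pass becomes unreliable when viscous semen enters the spiral unwashed. Even after heavy dilution, leukocyte-sized beads can then shift to the sperm outlet, apparently displaced by gel-like material, and early passes mainly condition the fluid. Marta washed her cells, however, so the long thread describes seminal plasma that she had already removed. Her beads also ran where they should. Conditioning passes would cost her sperm without addressing any problem. She should accept the single pass and stain the outer fraction as planned.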